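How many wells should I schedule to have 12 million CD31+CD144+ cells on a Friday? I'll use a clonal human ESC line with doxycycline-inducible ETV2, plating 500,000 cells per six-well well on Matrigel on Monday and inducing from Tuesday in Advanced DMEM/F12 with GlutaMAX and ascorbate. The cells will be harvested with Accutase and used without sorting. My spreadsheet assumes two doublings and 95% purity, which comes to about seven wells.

Your calculation pairs the growth you hope for in a rich medium with a purity obtained under different conditions. Performance figures belong to the recipe that produced them. Ingredients that sustain a culture can also reduce the share that changes fate, so you can't assume that you will get both benefits.

In this case, 95% comes from dense cultures in unsupplemented medium. Advanced DMEM/F12 gives nearer 30%, probably in part because it contains insulin, which is known to lower purity. Even if both doublings happened, you would have only about 4 million of the desired cells, mixed with many others. Extra wells wouldn't correct the mixture.

Rebuild the schedule around plain, insulin-free DMEM/F12, which delivers over 95% in three days but no net growth. Seed about 2 million cells per well on Monday. On Tuesday, verify near confluence, rinse, and start 1 µg/mL doxycycline in that medium. Refeed on Wednesday and Thursday, and harvest on Friday.

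Get the well count from a pilot, calculating yield as viable cells harvested times the double-positive fraction, divided by cells seeded. Then divide 12 million by the product of that yield and 2 million. If your yield were 0.5, for example, you would need twelve wells, plus a margin for variation between runs.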